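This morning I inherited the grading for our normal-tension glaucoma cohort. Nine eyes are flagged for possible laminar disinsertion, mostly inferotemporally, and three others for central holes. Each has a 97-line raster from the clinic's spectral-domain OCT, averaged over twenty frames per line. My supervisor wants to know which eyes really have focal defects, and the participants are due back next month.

The nine edge gaps concern me most. A conventional detector sees only light polarized like its reference, and scleral birefringence can make an intact insertion go dark. Twenty averaged frames would preserve that band. Neither extra slices nor the absence of a vessel would settle it. Central holes have not been shown to arise this way, so I'll keep those three in their own column.

First I'll check our specifications for polarization-diversity detection. If we lack it, I'll book dense volumes elsewhere for the return visits, confirming that the machine really records two orthogonal channels. Being swept-source is not enough.

I need the reference powers balanced and both complex signals saved. From them I'll build |E1 + E2|², which behaves like our clinic images, and |E1|² + |E2|², which removes the polarization dependence.

If shadowing makes the lamina hard to read, I'll apply μ = ln(1 + I/S)/(2Δ) to both, taking I as the pixel's linear intensity, S as the total intensity underneath it, and Δ as the axial spacing. That helps visibility but won't cure birefringence.

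Then comes the comparison that decides each case. I must rediscover the original gap in the first reconstruction, or I could declare it gone simply by opening the wrong slice. Holding that position, I'll switch to the second. Restored tissue means artifact. A surviving gap, with shadowing excluded, supports a structural defect. I'll verify both outcomes on the paired en face images.

For anyone we can't rescan, I'll give the device name and record a suspected focal defect with birefringence artifact not excluded. I'll also see whether our conclusions change when some of those eyes are regraded as intact. Changing the beam angle might offer a hint, but that is unvalidated, and an unchanged gap could still be false. I expect most gaps to survive, though too little is known to assume any percentage.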